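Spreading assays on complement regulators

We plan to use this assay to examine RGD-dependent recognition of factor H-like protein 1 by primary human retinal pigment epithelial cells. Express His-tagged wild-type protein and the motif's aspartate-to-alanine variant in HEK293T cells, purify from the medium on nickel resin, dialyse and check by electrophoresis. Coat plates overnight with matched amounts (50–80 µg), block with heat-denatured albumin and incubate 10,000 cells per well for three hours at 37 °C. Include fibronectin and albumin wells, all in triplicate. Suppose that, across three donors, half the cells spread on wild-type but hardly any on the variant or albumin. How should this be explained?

Let's follow the protein from the HEK293T cells to the scored well. First it has to fold and leave the cell, so we should ask whether the substitution wrecks it, which would abolish spreading without implicating the motif. FHL-1 is a string of seven small, largely independently folding domains, each held by two disulfides, and its RGD lies in the fourth. We have changed one residue and no cysteines. Badly folded protein tends to stay behind in the endoplasmic reticulum, whereas we collect only what was secreted. A local change is possible, but global inactivation is unlikely.

Next comes the nickel resin, where some serum or cell proteins can travel with ours. Could traces of fibronectin or vitronectin supply the adhesion? They could support some, but both preparations take the same route, so we would expect them in both. To explain our result they would have to be abundant enough to spread half the cells on wild-type while being nearly absent from the variant. Comparable yields and clean gels would make that improbable.

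Then we dialyse and coat. Some protein sticks to the membrane, but we match amounts afterwards. Most of the 50–80 µg will stay in solution and be washed away, because a well holds far less. The variant would need to adsorb much more poorly to lose nearly all activity, and one charge change is unlikely to do that at such an excess. Finally, the cells could lay down their own matrix over three hours, but the albumin wells show that this alone is insufficient.

So we should explain the result as RGD-dependent recognition of immobilised FHL-1, most likely by an integrin. The aspartate normally coordinates the metal ion in the integrin's binding site, and alanine cannot, so spreading falls to background. Half the cells responding is reasonable for a mixed primary population, judged against fibronectin. Competition with RGD versus RGE peptide would confirm the reading, and blocking antibodies against α5β1 and αV integrins would help identify the receptor.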